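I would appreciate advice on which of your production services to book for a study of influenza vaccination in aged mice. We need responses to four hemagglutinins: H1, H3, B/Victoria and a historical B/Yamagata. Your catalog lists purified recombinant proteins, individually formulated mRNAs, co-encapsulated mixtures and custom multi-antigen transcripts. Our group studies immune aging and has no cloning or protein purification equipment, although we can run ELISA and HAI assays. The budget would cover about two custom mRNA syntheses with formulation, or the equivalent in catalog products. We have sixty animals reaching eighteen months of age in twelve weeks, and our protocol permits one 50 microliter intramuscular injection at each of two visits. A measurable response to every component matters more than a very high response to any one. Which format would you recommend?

I would book a co-encapsulated mixture of four separate nucleoside-modified mRNAs, each encoding one full-length HA. It arrives ready to inject, fits your 50 microliter limit, and lets each HA be made as its own protein. The lipid particles also provide adjuvant activity, which helps in aged mice.

Use catalog strains wherever possible, since four custom syntheses would exceed your budget. Reserve custom work for anything missing, most likely the historical Yamagata, and confirm availability and the total price now, aiming for delivery by week six.

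Start with 2 micrograms of each RNA, giving 8 micrograms in 50 microliters, with the injections three to four weeks apart. Sixty mice dosed twice need 0.96 mg in total, so order about 1.4 mg as one lot, in aliquots for storage at minus 80°C. If time and your protocol allow, give five young mice one dose and check all four responses at three weeks. B titers by HAI often run lower, so ask whether the ratio could be adjusted after that pilot.

The other formats suit different circumstances:

- Individually formulated mRNAs, mixed on the day, are better if they are already in stock or you want to adjust ratios yourself. They must be concentrated enough to fit the volume.
- Recombinant proteins are the best fallback if too many strains require custom RNA. Use about 1 to 3 micrograms of each trimeric HA with a squalene emulsion adjuvant.
- Two custom transcripts carrying two foldon-linked HAs each could fit the budget if the catalog lacks your strains. Ask for Victoria followed by H3 on one and Yamagata followed by H1 on the other. Each B HA should directly follow the signal peptide, because an antigen ahead of it, even another B HA, can sharply lower its HAI titer. This order may not suit every strain and there is little time to redesign, so run the pilot before committing your aged mice.

Collect serum before dosing, before the boost and two to three weeks afterward, and allow for some age-related losses. Order matched ELISA and HAI antigens alongside the vaccine. Victoria and Yamagata antibodies can cross-react in ELISA, so rely on HAI, using sera treated with receptor-destroying enzyme, to show that both components worked.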